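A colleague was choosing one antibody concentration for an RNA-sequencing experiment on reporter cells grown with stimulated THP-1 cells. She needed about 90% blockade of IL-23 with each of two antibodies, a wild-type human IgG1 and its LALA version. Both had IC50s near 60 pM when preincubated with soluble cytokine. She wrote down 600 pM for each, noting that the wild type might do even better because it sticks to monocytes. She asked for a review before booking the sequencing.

The proposed dose could leave about half the signal intact in the LALA wells. Her IC50s came from antibody that had time to bind before the cytokine met a receptor. Cytokine released for hours beside the responding cells appears roughly ten times harder to neutralize. Wild-type IgG1 makes up that loss by attaching to CD64 on the producers and catching cytokine as it emerges, which only returns it to about its soluble potency. LALA cannot attach.

She should therefore assume IC50s near 60 pM for wild type and 600 pM for LALA, allowing 300-1,200 pM for the latter. With a Hill slope of one, IC90 = 9 × IC50, giving provisional doses of 0.54 nM and 5.4 nM. I would confirm them as follows.

1. Remeasure both baselines by premixing antibody with THP-1 conditioned medium, using the same reporter.
2. Prime THP-1 cells overnight with 10 ng/mL IFNγ and verify surface CD64.
3. Combine 250,000 producers and 20,000 reporters per well in a 96-well plate. Stimulate with 8 µg/mL R848 and locate the antibody-free signal peak, probably near 16 hours.
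4. In fresh wells, add antibody with the R848, using twelve threefold dilutions from 120 nM, and read at that peak.
5. Fit four-parameter curves, check both plateaus, and average log IC50s over independent runs. Record each shift from baseline and the ratio between formats.
6. Set each sequencing dose from IC90 = IC50 × 9^(1/h), where h is the magnitude of the fitted slope.

She should also check IL-23 transcripts for altered production. If anchoring explains the gap, the formats will match in conditioned medium, and CD64 blockade will weaken the wild type in co-culture.

The pilot matters because the evidence is narrow and the mechanism is inferred. Without it, however, she risks interpreting underdosing as an Fc-specific expression signature.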